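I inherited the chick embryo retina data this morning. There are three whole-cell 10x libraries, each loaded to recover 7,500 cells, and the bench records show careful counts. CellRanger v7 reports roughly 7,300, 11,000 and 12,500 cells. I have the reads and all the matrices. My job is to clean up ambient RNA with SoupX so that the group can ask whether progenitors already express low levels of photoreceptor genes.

Two of those totals are much higher than the loading would explain. If the extras are mostly empty droplets, their RNA is nearly all ambient, and SoupX will read them as badly contaminated cells. Its estimate could come out several times too high, and the subtraction could erase exactly the faint expression we are looking for.

So I will draw a log UMI histogram for each library first. Wherever the surplus comes with a separate low peak, I will rerun `cellranger count` with `--force-cells=9000`, which is 20% over target. I want a remnant of that peak to survive, because it tells me the cap reaches beyond the good cells. If nothing survives, I will go higher.

Next I will cut at each library's own trough, after clustering to see whether anything below it has distinctive markers. Real retinal cells with little RNA must stay. The retained cells, fresh clusters and full raw matrix then go into SoupX. I will only run `adjustCounts` once `autoEstCont` gives similar answers at neighboring caps. The first library needs no forcing if it shows no suspect peak.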